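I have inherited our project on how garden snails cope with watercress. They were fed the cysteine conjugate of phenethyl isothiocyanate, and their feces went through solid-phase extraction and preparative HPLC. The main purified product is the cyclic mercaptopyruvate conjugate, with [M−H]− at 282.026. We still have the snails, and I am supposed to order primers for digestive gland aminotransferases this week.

I should run LC-MS on fresh, uncleaned fecal extract before ordering anything, with snails on a precursor-free diet as controls. My target is m/z 281.042, which is 0.984 Da below our product and should elute earlier on reversed phase.

That would be the 4-amino analogue, which keeps the cysteine nitrogen and can turn spontaneously into our 4-hydroxy compound during purification. Transamination removes that nitrogen, so the purified material could be pointing me to the wrong enzyme family. The evidence is limited to sulforaphane in one beetle, so I will check for conversion here by reinjecting after each cleanup step and watching whether the amino peak falls as the hydroxy peak grows.

Next I will feed conjugate made with [¹³C₃,¹⁵N]cysteine. The amino form should gain four daltons and the hydroxy form three. Both would land at nominal 285, so I need their retention times.

Retained ¹⁵N would put enzymes that oxidize amino groups first, pending tissue assays for oxygen and keto acid dependence. I will order the aminotransferase primers if fresh samples and short incubations lack the amino form and turnover needs a keto acid.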